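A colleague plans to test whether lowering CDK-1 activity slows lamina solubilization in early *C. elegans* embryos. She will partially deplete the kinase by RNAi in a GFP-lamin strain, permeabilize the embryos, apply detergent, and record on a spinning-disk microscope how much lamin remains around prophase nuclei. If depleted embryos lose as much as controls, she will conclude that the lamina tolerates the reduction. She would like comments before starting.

The plan needs a second measurement before it can support that conclusion. In the GFP-lamin worm gonad, some mutants with partial phosphorylation defects lose lamin to detergent much like wild type, yet their rim-to-interior lamin ratio fails to drop normally at meiotic entry. Embryonic mitosis may behave differently, but an incomplete kinase knockdown is similar enough to warrant a check.

She should also image unextracted embryos, taking single confocal planes through the same blastomere in interphase and late prophase, while a rim can still be traced. Staging should rely on chromosomes, since the knockdown may alter timing. With filenames coded, she should calculate (rim − background)/(interior − background) and divide each embryo's prophase value by its interphase value. She must first see whether controls change at all, and then compare treatments with embryos as replicates. A smaller change after RNAi would reveal an effect even if extraction matched.

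Because the ratio has not been shown to be the better test in embryos, I recommend approving the plan with both assays run on every RNAi batch.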